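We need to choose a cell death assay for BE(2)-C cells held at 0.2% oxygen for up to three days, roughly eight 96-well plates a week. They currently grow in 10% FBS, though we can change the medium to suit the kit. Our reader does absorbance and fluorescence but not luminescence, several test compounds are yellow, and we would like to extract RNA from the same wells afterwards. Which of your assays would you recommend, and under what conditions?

I'd choose a fluorescent, membrane-impermeant DNA dye, such as Promega's CellTox Green. It is designed for exposures up to 72 hours and leaves the cells available for RNA extraction. Add it at 1:1,000 when dosing, and read at about 485 nm excitation and 520 nm emission.

Start with 10,000 cells in 100 µl in black, clear-bottomed plates. Use medium with 5.5 mM glucose, phenol red-free to reduce background, and keep your 10% FBS, which the dye tolerates. Serum starvation can protect neuroblastoma cells from hypoxia, probably because they spend less ATP making protein. Some other tumour lines respond the opposite way, so check yours with and without serum. Pilot 24, 48 and 72 hours on separate plates, since reading reoxygenates them, and lower the glucose if too few cells die. Include cell-free blanks and dedicated total lysis wells for each medium in both hypoxia and air.

Yellow compounds can absorb blue light or fluoresce green, so test each with dye in medium alone and on lysed cells. If they interfere, switch to propidium iodide, read at about 535 and 617 nm, which is also cheaper for eight plates a week. Fluorescent LDH on transferred supernatant, such as CytoTox-ONE, is better if you want no dye on the cells, and works best without pyruvate. Subtract serum's LDH background using the blanks before considering less serum.

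Lyse for RNA immediately after reading, because hypoxic transcripts change quickly in air. One well usually suffices for qPCR, but pool replicates where death is heavy.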